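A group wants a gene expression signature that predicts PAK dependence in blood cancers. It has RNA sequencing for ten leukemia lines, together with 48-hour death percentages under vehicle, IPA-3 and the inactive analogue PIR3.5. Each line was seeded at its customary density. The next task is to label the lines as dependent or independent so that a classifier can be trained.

Validate PIR3.5 and measure IPA-3 exposure in every line before assigning any labels. The need follows from how the percentages arise.

As rough bookkeeping, let death above vehicle under IPA-3 be T(c) + U(c), where T is on-target killing, U is off-target killing and c is the intracellular concentration. Let death above vehicle under PIR3.5 be Q. The tempting score is then T(c) + U(c) − Q. It ranks dependence only if Q cancels U and c is comparable across lines. Otherwise, the classifier may learn isomer sensitivity or drug accumulation.

1. Determine Q, which can reverse the score's sign. In HL-60, the isomer may kill the great majority while IPA-3 spares most cells. This behavior is unexplained and thinly documented, so test each line with vehicle and both compounds at 5, 10 and 20 μM, at the final assay density for 48 hours.

2. Where Q is substantial, report it separately and discard the subtraction. Because Q does not measure U, that line's dependence remains unknown. A Q near zero argues against shared redox toxicity but cannot establish T.

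3. Estimate c, which varies among lines and can rise in sparser cultures. Repeat the assay at one fixed density. After an hour, measure unstained cells by cytometry at 405 nm excitation and 450 nm emission, keeping viability dyes out of that channel. The added signal reflects drug amount, and volume scales with diameter cubed, so relative c = (treated mean − untreated mean) / diameter³. Survival at low c does not demonstrate independence.

4. Verify the inhibition that T requires. Blot PAK2 phospho-Ser141, cofilin phospho-Ser3 and both totals at two hours, since later death depletes PAK. Phosphorylation should fall over roughly the doses that kill, though this is only indirect support.

5. Separate T from U with an unrelated PAK inhibitor and genetic depletion. Assess depletion by residual phospho-PAK, as partial knockdown can leave activity largely intact.

Label a line dependent only when comparable, independent suppression also kills it, and leave unresolved lines out of training.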